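## Fibronectin masks the filopodia phenotype of capping protein knockout fibroblasts

NIH 3T3 fibroblasts lacking capping protein form numerous filopodia on bare glass or poly-L-lysine, but not on fibronectin. On fibronectin, they instead fill with stress fibers and build more and larger focal adhesions than parental cells. Using this routine coating alone therefore misleads: the knockout appears not to induce filopodia, although the same cells make them readily on a less adhesive surface.

One possible cause is that strong adhesion and spreading raise membrane tension until filopodia cannot push outward. Another is that stress fibers and adhesions take up the actin and assembly factors that filopodia need. The advice below holds either way.

## Add a weakly adhesive surface

Plate knockout and parental fibroblasts on bare glass or poly-L-lysine, as well as on fibronectin coated at 20 µg/mL for one hour. Knockouts attach poorly to glass and poly-L-lysine, so wash and fix them gently.

Match serum and plating time across surfaces, stain with phalloidin, and compare knockouts with parental cells on each surface.

## Checking for masking in other cells

If another strongly adherent knockout line looks negative on fibronectin, count filopodia in knockout and parental cells on fibronectin and glass. Film cells to confirm that projections grow outward, because poorly attached cells can leave similar-looking retraction fibers.

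A larger knockout excess on glass shows masking, though not its cause, so keep both surfaces. With a similar, clear excess on both, fibronectin suffices. No excess on either leaves masking possible, because glass collects matrix proteins: try poly-L-lysine, and limit any negative conclusion to the surfaces tested.

## When one coating is enough

Masking is established qualitatively for capping protein knockout in NIH 3T3 cells. Other strongly adherent lines and other actin perturbations could also be affected. Knockdowns may differ: in practical experience, partly depleted NIH 3T3 cells form numerous filopodia. B16-F1 melanoma knockouts form abundant filopodia on laminin, so that coating alone is enough for them.

Fibronectin alone is right when your question concerns adhesion or migration on fibronectin, or when it already reveals a clear excess of filopodia, since masking cannot create a false positive.

Accept a clear positive on one surface, and name that surface in your conclusion. Before accepting a negative in strongly adherent cells lacking capping protein, plate them on bare glass or poly-L-lysine.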